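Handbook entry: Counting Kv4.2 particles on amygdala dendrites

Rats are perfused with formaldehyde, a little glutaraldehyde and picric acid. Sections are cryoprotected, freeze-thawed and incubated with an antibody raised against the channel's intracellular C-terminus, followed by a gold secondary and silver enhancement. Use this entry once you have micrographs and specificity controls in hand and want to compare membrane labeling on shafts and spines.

An immunogen's position does not always predict the labeled side in fixed tissue. K57/1, raised against an extracellular Kv4.2 loop, labels cytoplasmically in fixed rodent brain. Our antibody targets the C-terminus, where prediction and observation agree, so count as usual.

1. Select cleanly cross-sectioned membranes, because oblique cuts blur particle position.
2. Count particles along the cytoplasmic side, because this antibody labels there.
3. Divide by membrane length, because shafts and spines differ in size.
4. Compare with your controls, because some particles will be background.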